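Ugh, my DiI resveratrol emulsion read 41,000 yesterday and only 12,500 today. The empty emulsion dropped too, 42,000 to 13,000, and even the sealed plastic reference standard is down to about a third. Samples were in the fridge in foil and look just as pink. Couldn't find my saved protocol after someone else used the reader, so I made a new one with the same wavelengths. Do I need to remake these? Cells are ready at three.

No, don't remake them. Your sealed standard fell by the same factor as both emulsions, so the change is in the reader, most likely a lower gain in your new protocol. The resveratrol emulsion was 98% of the empty one yesterday and is 96% today.

Go ahead with the cells at three. To compare with yesterday, divide each reading by that day's standard. If you'd like the old scale back, adjust the gain until the standard matches, checking that read height, bandwidth and top or bottom reading are as before. Then save the protocol with fixed gain under your own name.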